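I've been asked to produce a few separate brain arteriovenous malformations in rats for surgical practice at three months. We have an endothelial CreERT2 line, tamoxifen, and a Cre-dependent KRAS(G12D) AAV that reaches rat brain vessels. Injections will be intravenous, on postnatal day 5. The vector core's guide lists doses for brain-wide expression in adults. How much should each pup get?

The only figures to hand were made for a different age and aim. Rescaling such figures adjusts for size while preserving everything else they assume. I remember that scaling from long polymer chains badly underestimates the concentration of short ones needed to clump coated beads, possibly because short chains penetrate the coating.

My error would probably run the other way. Brain-wide expression takes plenty of vector, but a few lesions take only rare events, and young vessels may respond more readily. Scaling by weight could cost me the animals before surgery.

In five-day-old Cdh5-CreERT2 mice given KRAS in AAV-PHP.V1, a modest-looking 1×10⁹ genome copies yields nearly sixty lesions. About two, with adult survival, takes only 3×10⁷. That is thinly supported even in mice, so for rats it only locates my pilot. I'll try 1×10⁷, 3×10⁷, 1×10⁸ and 3×10⁸, survey whole brains, record survival, and extend the range if necessary until a dose gives the count the surgeons want.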